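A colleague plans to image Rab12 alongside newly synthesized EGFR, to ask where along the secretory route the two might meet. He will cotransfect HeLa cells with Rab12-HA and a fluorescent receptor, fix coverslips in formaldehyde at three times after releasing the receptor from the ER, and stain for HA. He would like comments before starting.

The time course needs a second preparation. Transfected HeLa cells put straight into formaldehyde give a diffuse Rab12-HA stain, which offers little structure to compare with EGFR. Putting the tag on the other end leaves it just as hazy. Opening the cells with digitonin and rinsing them before fixation gives a Golgi pattern.

At each time point, wash an extra coverslip twice in acetate buffer (110 mM potassium acetate, 2 mM magnesium acetate, 20 mM HEPES, pH 7.2). Move it onto ice for 5 minutes in the same solution with 40 µg/mL digitonin. Rinse out the cytosol, and only then add formaldehyde.

The outcome is not uniform across labs, so he should verify it with a Golgi marker, using soluble GFP to confirm washout and untransfected cells to judge background. Extracted images show only what survives rinsing, and any overlap unique to them needs live imaging or endogenous staining before it is ascribed to intact cells.

I recommend going ahead, with paired extracted and directly fixed coverslips at all three times.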